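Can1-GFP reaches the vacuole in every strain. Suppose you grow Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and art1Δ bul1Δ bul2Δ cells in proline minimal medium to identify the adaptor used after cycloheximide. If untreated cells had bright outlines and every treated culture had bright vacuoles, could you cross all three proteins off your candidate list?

That pattern would apply only to proline-grown cells. It agrees with the limited evidence for that medium, where these adaptors appear unnecessary for unknown reasons. On ammonium without Can1 substrates, the same treatment does require Bul1/2.

To reveal that route, regrow the four strains with 10 mM ammonium sulfate in place of proline. Cycloheximide still stimulates TORC1 in this medium. Supply no arginine, which sets off endocytosis chiefly through Art1, and no lysine or histidine, which may give Art1 access to Can1. Use the unmutated permease, because E184Q responds through Art1 even here.

For a GAL1 construct, follow growth on 2–3% galactose with one hour in 3% glucose. Then add 50 µg/mL cycloheximide, keeping an untreated portion. Blot for Can1 ubiquitin conjugates at 30 minutes and image at three hours. Loss of Bul1/2 blocks the induced ubiquitylation and vacuolar delivery, while loss of Art1 does not.

Keep Bul1/2 on your list, and report the proline and ammonium results separately, each with its medium.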